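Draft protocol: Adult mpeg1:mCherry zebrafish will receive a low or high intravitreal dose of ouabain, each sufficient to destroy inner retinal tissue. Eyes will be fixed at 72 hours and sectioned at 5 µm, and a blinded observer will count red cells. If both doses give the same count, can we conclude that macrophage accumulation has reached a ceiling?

Comments: The count depends on cells staying labelled under the very insult being varied. When damage weakens a label, a larger response can look no bigger than a small one. Cultures infected with a fluorescent reporter virus show this, because dying cells go dark and the most advanced infections are underscored.

Here the dark cells needn't be dying, and may be newly recruited or activated. The reporter covers essentially all leukocytes in controls, but misses many apparent macrophages at 72 hours. If it misses more at the high dose, your ceiling could be false. Please revise as follows.

1. Stain for the leukocyte marker L-plastin, with DAPI.
2. Count intact nuclei within L-plastin-positive cytoplasm, regardless of mCherry, per 100 µm of retinal length.
3. Record the reporter-negative fraction at each dose.
4. Stain neighbouring sections for Mpx and with H&E. Report the count as microglia plus macrophages if neutrophils are rare and macrophage morphology dominates.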